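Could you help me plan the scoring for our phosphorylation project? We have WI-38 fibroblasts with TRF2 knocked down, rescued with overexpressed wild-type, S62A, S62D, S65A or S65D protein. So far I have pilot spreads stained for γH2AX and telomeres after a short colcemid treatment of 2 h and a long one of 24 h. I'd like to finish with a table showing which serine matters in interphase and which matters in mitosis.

Your substitutions lie in the TRF2 basic domain, where one change can apparently shorten the roughly four-hour lag before mitotic deprotection. A 2 h spread represents interphase only while that lag holds. The most valuable addition is therefore a direct interphase count for each allele.

1. Add a control line and a knockdown carrying empty vector to your five rescues.

2. From every line, collect untreated interphase cells and spreads after 2 h and 24 h of 100 ng/mL colcemid.

3. Count γH2AX-positive telomeres in 45 nuclei, 15 short-arrest metaphases and 30 long-arrest metaphases, in each of three biological replicates.

4. Verify that knockdown increases the nuclear count and that wild-type rescue reverses it. Otherwise, clean mutant nuclei prove nothing.

5. For each assay and replicate, calculate excess = mutant mean − wild-type rescue mean. Never subtract across nuclei and spreads, because detection and sister-telomere resolution differ.

6. Fill in your table from all three excesses. Raised nuclei mean an interphase defect that may explain some or all of the 2 h foci. Normal nuclei with raised 2 h spreads indicate accelerated mitotic deprotection, and 24 h minus 2 h would miss its early portion. An excess at 24 h alone means prolonged arrest is still needed, so ordinary subtraction is reasonable.

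7. Judge the normal arrest response from the control line. Overexpressed wild-type TRF2 suppresses foci even at 24 h, so a mutant above it may simply allow the normal response.

8. Compare alanine with aspartate at each site. Opposite effects support regulation by phosphorylation, while matching defects may just mean that neither replacement is tolerated.

Watch Ser62 most closely for early onset, but classify all four alleles yourself, since the evidence is limited and comes from fixed cells. To test for a brief late-G2 defect, score G2 nuclei and include shorter arrests. Leave the pilot's 2 h foci unassigned until the nuclei are counted.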